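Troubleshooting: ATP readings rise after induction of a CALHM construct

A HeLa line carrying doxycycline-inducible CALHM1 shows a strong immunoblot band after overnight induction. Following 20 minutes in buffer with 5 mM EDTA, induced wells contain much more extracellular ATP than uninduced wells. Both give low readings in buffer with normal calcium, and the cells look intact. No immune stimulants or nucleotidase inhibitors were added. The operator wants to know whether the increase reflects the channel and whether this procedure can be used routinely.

The induced protein is CALHM1, and that makes a rapid response to calcium withdrawal the expected behavior. Extracellular calcium restrains this channel at the plasma membrane, and chelation lifts the restraint.

Short chelation assays become misleading when the target is CALHM6. That relative produces no detectable release under these conditions despite good expression, probably because it is held inside the cell until recruited. Its contribution in macrophages is measured over about three hours in calcium-containing medium with poly(I:C), LPS and 1 mM ARL 67156. A CALHM1 line needs none of those changes, so keep the existing procedure and run it with the ordinary controls.

1. Plate equal numbers of cells and induce half the wells. Include parental cells with and without doxycycline to check for effects of the drug itself.
2. Confirm that the cultures have similar densities on the assay day, since cell number affects ATP concentration.
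3. Gently replace the medium with equal volumes of warm calcium-containing buffer or 5 mM EDTA buffer at the same pH. Test induced and uninduced cells in both.
4. Collect the supernatants after 20 minutes, keeping the timing consistent, and pellet any floating cells.
5. Measure ATP by luciferase with a separate standard curve for each buffer. Supply enough magnesium in the reaction to overcome the EDTA carried over.
6. Test a portion of each sample for LDH, because an intact appearance does not exclude slight lysis.
7. Calculate channel-dependent release as (EDTA − calcium buffer in induced cells) − (EDTA − calcium buffer in uninduced cells).
8. Repeat the measurement with independently induced cultures.

If the difference persists, LDH stays comparably low and doxycycline has no effect on parental cells, record the result as CALHM1-dependent ATP release and adopt the assay for routine use.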